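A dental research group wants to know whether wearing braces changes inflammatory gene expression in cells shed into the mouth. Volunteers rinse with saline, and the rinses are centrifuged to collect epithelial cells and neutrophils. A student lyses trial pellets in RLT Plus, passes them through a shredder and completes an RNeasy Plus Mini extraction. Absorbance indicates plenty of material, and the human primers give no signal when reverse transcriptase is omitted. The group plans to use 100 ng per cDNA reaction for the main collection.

Question 1. Do these observations establish that each reaction will receive 100 ng of RNA?

They do not. Mouth rinses are rich in bacteria, and those with tough walls probably withstand both the buffer and the shredder. Because the gDNA eliminator removes only liberated DNA, bacterial DNA can reach the final tube. It absorbs at 260 nm and is counted as RNA, while human primers fail to detect it. It may also compete for reagents during random priming.

Question 2. How should the extraction change, and why is adding DNase a weaker choice?

The bacteria should be ruptured before DNA removal. The student should suspend about one million cells in 350–600 µL of RLT Plus, allowing for losses on the beads, and vortex for 5 minutes with mixed 0.5 and 1.0 mm ceramic beads. After a 1 minute spin at 12,000 × g, the supernatant goes through the gDNA eliminator, and RNA is purified from the flow-through without DNase. Both the small beads and the column are needed, as one frees the DNA and the other captures it. For degraded cells, the kit's total RNA variant is worth considering because it saves fragments under 200 nucleotides.

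A single DNase treatment is unlikely to clear a heavy load. Prolonged or repeated digestion harms RNA and pushes Ct values up.

Question 3. How can the group tell whether the new preparation is good enough?

The procedure has only a small evidence base in sputum, so rinses require validation. The group should extract matched halves with and without beads and run endpoint PCR with universal bacterial primers directly on the RNA. A no-template reaction comes first, because the polymerase itself may contain bacterial DNA. Loss of the band in the bead-treated half supports clearance to the assay's detection limit.

Bacterial RNA persists, so integrity numbers will mislead. The group should instead measure ΔCt = Ct(long) − Ct(short) for amplicons of about 400 and 75 bp from one human housekeeping transcript. With comparable efficiencies, ΔCt grows as the RNA degrades.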